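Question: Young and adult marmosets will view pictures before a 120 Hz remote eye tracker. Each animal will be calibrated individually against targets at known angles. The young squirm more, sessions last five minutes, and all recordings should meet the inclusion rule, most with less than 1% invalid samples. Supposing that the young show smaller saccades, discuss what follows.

Model answer: Eye size is the obvious worry, but individual calibration takes care of scaling. More troubling is that the groups may differ in how easily they are recorded. A measure that depends partly on such a side property can separate groups that are otherwise alike. Thus a silencing RNA can score poorly because its target sits far along a fluorescent reporter's message, possibly through altered folding or continued translation.

Here squirming may cause dropouts, which could break up saccades only a few samples long. Poorer tracking would then pass for immature eye control. In marmosets this remains a suspicion to check.

Meeting the inclusion rule does not make unequal loss harmless. Fit amplitude on age group, add percent invalid samples as a continuous covariate, and report both fits, checking that losses overlap. Keep the covariate although youth causes the squirming, because that pathway may reflect only measurement. Unless the difference persists, report that development and tracking quality cannot be distinguished.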